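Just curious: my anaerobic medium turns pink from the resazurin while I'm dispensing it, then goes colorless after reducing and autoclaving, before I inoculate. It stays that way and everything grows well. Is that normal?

Yes, that's normal. Resazurin is first converted to pink resorufin, which turns colorless once the redox potential drops below about -110 mV. Pink during dispensing just reflects the oxygen picked up while handling, and heat helps your reductant clear it. With colorless medium and good growth, there's nothing to change.

The color is a handy check on each vessel before you inoculate. If one stays pink after cooling, or turns pink in storage, discard it, since the usual cause is a leaking stopper or poor crimp. If a whole batch stays pink, make fresh reductant and check your gassing.

A faint blush at inoculation that soon clears is usually harmless, and flushing the syringe with oxygen-free gas helps prevent it. Store the medium in the dark, as the dye is light sensitive.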